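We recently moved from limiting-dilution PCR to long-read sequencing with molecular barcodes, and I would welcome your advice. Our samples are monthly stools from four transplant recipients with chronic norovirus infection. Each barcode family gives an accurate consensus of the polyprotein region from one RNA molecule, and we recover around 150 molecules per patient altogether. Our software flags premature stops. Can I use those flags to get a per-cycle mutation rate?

A rate taken straight from the flags would be too high wherever several molecules inherited one stop. Barcodes remove PCR duplicates, but copies made inside the patient each receive their own barcode.

Look first for an editing signature, especially excess guanine-to-adenine changes at tryptophan codons in APOBEC3-favoured contexts. Edited targets need their own rate, with matches combined only when descent is evident.

For the other sites, identify single-base stops relative to each lineage's consensus. Put all months from a patient together, and let each position and substitution contribute one event to N, unless it clearly arose in separate lineages. Let T be the possible stop-creating substitutions summed over all molecules, including identical ones. Assuming equal substitution rates, report μ = 3N/T with exact Poisson limits, the repeats and the uncombined figure. Reverse transcription errors survive barcoding, so expect some upward bias.

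Your depth is the number of molecules, n, however many reads you have. With R stop opportunities each, expect R × n(n−1)/2 × (μ/3)² accidental pairs. That is negligible at 150 molecules, but automatic merging becomes unsafe at many thousands.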